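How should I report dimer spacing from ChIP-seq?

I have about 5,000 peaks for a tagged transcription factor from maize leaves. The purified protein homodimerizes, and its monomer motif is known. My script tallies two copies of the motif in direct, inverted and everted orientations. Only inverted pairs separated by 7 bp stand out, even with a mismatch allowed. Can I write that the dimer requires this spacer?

Best answer: You can report that arrangement as enriched, but "requires" goes too far. Your script assumes that each subunit reads the same bases wherever its partner sits. When the halves abut or overlap, one may become unrecognizable, so an abundant dimeric site gets counted as a lone monomer.

You need motifs learned across the entire site, with both halves free to differ. The demonstrated source is de novo discovery from high-throughput SELEX, using intact protein and long random inserts. A few thousand peaks undersample such long motifs. If peaks are all you can get, align and orient single monomer matches, look for words enriched at fixed flanking offsets, and build matrices from those subsets. That fallback is untested, so hold back peaks for validation.

Compare hits in held-back and shuffled peaks at p = 0.00001. Then swap the informative bases in the matrix's unfamiliar half. Unless hits fall sharply, you may just be detecting the familiar half. Finally, run a gel shift beside a single-site probe, since in ChIP the flanking word could belong to another protein.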